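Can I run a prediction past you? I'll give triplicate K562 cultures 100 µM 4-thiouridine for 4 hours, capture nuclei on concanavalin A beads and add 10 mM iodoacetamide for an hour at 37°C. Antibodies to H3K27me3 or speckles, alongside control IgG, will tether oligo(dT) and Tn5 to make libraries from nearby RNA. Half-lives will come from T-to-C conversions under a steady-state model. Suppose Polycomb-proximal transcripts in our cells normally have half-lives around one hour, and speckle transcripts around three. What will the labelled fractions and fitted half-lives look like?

You should get about 94% labelled for Polycomb-proximal transcripts and about 60% for speckle transcripts, giving fitted half-lives near one and three hours.

At steady state, the old fraction halves with each half-life. Four hours is four half-lives for the Polycomb set, leaving one sixteenth unlabelled, and one and a third for the speckle set, leaving about 40%. Those are fractions of molecules. Only a few percent of the T positions in new RNA will read as C, so the fit infers the new fraction from conversion counts, allowing for incorporation rate and background.

I do wonder whether the 4-thiouridine could change the cells enough to shift those numbers. It can disturb ribosomal RNA processing and slow growth, especially at high doses or over long exposures. But 100 µM for four hours is an ordinary labelling regime, covers only about a fifth of a K562 cell cycle, and you're reading polyadenylated RNA. Both compartments also share the same exposure. To erase a threefold difference, it would have to alter turnover or localisation drastically and selectively within those hours, which is unlikely.

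The one-hour estimate will be a little more sensitive to error because it sits near saturation: 90–97% labelled corresponds to roughly 1.2–0.8 hours, while 55–65% for speckles corresponds to roughly 3.5–2.6 hours. Those ranges are well apart, so the Polycomb-proximal RNA should come out turning over about three times faster.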